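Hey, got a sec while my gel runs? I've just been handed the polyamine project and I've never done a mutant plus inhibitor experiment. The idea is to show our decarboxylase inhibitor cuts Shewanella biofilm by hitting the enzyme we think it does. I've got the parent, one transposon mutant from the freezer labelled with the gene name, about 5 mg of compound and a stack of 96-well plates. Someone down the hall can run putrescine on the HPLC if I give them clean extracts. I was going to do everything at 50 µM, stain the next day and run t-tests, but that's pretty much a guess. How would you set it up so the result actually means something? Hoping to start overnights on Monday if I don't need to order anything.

Sure! I'd compare parent and mutant, each with and without inhibitor and with and without added putrescine. If you're on target, the compound should usually lower putrescine, make the parent resemble the mutant and do little more to the mutant, while putrescine rescues both. Monday is fine for a pilot if you can borrow some putrescine, which your HPLC neighbour should have as a standard.

Streak both strains now and check the insertion by PCR, ordering primers if needed, because freezer labels can be wrong. Check the genome too, since Shewanella can make putrescine from both ornithine and arginine, and one knockout may not deplete it. Search by protein similarity, as gene names can miss paralogs, and establish which copy your mutant lacks. Losing putrescine synthesis can also increase biofilm in S. oneidensis, so see which way your mutant goes.

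Make a 10 to 20 mM stock and freeze aliquots. For the pilot, run twofold dilutions from 200 to about 3 µM on both strains, with matched solvent at 1% or less. Use defined lactate medium, since rich media contain polyamines. Start washed cells at OD600 0.05 in 150 µl, include sterile blanks, fill the edge wells with water and incubate static at 30°C for 24 hours. Read growth, rinse gently, stain with 0.1% crystal violet for 15 minutes, rinse again, dissolve in 30% acetic acid and read at 590 nm.

Pick a dose that cuts biofilm without slowing growth, then run the full comparison with 0.1 and 1 mM putrescine on three separate days, using four wells per condition. Average those wells and use a factorial ANOVA with day as a block, because the strain by inhibitor interaction is your real test. For HPLC, extract washed pellets from matched cultures without added putrescine, typically in cold 5% perchloric acid (ask your neighbour first), and normalise to protein.

If the compound still cuts the mutant's biofilm, suspect a second target or related enzyme. Even low putrescine with normal biofilm in the mutant doesn't rule out the enzyme family, because a paralog making little of the total could control biofilm. That doesn't hold everywhere, so check by testing each paralog's mutant with and without compound, including any with normal putrescine. If the mutant barely makes any biofilm, "no further effect" means little, so rely on rescue and HPLC. Complement it before publishing, as transposons can affect downstream genes.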